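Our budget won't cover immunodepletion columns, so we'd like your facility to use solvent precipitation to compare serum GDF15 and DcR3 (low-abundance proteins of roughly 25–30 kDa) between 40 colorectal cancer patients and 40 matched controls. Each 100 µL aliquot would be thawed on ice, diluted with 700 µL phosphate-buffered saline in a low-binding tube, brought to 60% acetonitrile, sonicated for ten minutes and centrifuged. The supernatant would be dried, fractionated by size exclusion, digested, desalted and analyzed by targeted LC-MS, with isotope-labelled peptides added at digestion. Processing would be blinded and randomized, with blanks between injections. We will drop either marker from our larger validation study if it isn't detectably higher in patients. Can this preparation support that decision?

Because a negative result would eliminate a marker, the preparation has to retain enough of each protein to reveal a real difference. Blinding, randomization and blanks deal with bias and carryover, and low-binding tubes limit adsorption, so the main question is what reaches the digest.

There is little material to spare. At an illustrative 1 ng/mL, 100 µL of serum contains 100 pg of target, or about 4 fmol. Targeted LC-MS can measure that with good recovery, but a few percent of it could easily fall below the quantification limit.

Acetonitrile does not remove proteins according to abundance. At 60%, it precipitates most serum proteins and leaves mainly peptides and some small proteins in solution. Proteins of 25–30 kDa are at substantial risk of entering the pellet. Dilution and sonication might release them from carriers, but would not make them soluble in that solvent. Diluting with saline also keeps the salt concentration high enough to favor precipitation by organic solvent. Recovery has not been measured here, but I would expect it to be low and possibly variable, with further losses during drying and size exclusion.

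Your labelled peptides cannot correct for this, because they enter after all of those steps. They could give excellent signals even if both proteins had been discarded. Nor would 40 samples per group help if patients and controls were both below the limit. You could then drop a useful marker because of the extraction alone.

Omitting precipitation would leave the targets swamped by abundant serum proteins. Sandwich immunoassays avoid both problems, however, since they need no depletion, are available for both proteins and will probably cost less than fractionating and analyzing 80 samples.

This preparation cannot support your decision as it stands, so I recommend measuring both markers by ELISA in unprecipitated serum. First confirm spike recovery and dilution linearity in a few sera, and treat a marker that is unquantifiable in both groups as unresolved instead of dropping it.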